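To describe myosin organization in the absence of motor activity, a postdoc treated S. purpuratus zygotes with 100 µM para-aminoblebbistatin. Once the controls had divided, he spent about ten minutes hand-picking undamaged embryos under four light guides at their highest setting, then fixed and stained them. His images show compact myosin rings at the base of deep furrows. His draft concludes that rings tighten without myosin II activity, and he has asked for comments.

The draft would credit inhibited myosin with rings that probably tightened after inhibition ended. Although the compound is considered photostable, 5–7 minutes under such lamps can restart constriction without washout, and picking took longer than that.

He should repeat with a foil-covered culture, fix it in dim light, and pick embryos afterward. Arrested cells should show broad bands of myosin clusters. Because the light threshold is unknown, he should also expose a live portion to his picking lamps at matched temperature and see whether the compact rings return.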